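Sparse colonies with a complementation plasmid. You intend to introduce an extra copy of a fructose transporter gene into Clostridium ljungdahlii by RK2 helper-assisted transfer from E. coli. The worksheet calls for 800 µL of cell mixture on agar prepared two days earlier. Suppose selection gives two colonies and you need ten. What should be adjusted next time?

Switch to plates about two weeks old, and concentrate the same cells so that each plate receives about 100 µL. The agar should be rich, free of antibiotics, thoroughly dried and anaerobic.

The worksheet limits recovery on two counts. Two-day-old agar is fresh enough to reduce transconjugant numbers in this organism, and a generous spreading volume reduces them further. Either correction helps, but the pair does better than one alone. Write both into the worksheet, and date each batch of plates so that an aged one is on hand.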